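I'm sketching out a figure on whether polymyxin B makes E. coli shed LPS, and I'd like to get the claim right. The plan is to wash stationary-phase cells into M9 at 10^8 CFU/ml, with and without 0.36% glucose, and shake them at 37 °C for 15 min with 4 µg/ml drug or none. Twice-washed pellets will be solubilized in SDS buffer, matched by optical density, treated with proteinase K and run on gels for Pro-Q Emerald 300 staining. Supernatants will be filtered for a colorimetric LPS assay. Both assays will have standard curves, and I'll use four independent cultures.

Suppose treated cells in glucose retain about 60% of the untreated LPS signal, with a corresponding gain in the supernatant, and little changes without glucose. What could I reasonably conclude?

Your cells arrive starved, with little LPS synthesis or transport under way. In plain M9 they stay that way, but with glucose they resume metabolism within minutes, well before much division. By harvest they are therefore waking up, which matters for your wording. Each meets roughly ten polymyxin molecules per LPS molecule, so both groups have ample drug, and the untreated glucose sample accounts for changes caused by feeding alone.

Some fed cells will probably be permeabilized or dead by 15 minutes, so could the released LPS just be debris? If whole cells disintegrated, the pellet would lose turbidity along with LPS, and matching by optical density would largely cancel the loss. Polymyxin can alter light scattering, but explaining your gel that way would require loading about 40% too little material, and it would not explain the supernatant gain. Just take the density readings before adding SDS.

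The cells also carry bound drug into the spins and washes, where shedding could continue or loosened LPS could be stripped off. However, that material would be discarded with the washes. A corresponding gain in the original supernatant indicates that most of the missing LPS had already left by the first separation. Once released, it may remain bound to polymyxin, which can mask it in a Limulus-type assay, but that would understate the gain and is unlikely to create one.

You could reasonably conclude that polymyxin B causes substantial, glucose-dependent LPS release. A suitable claim is: "In stationary-phase E. coli supplied with glucose, 15 minutes of polymyxin B (4 µg/ml) reduced cell-associated LPS by about 40%, with a corresponding increase in the supernatant, whereas little changed without glucose." This supports a requirement for metabolic activity, though it does not establish whether the LPS leaves as vesicles or aggregates, or whether shedding precedes or causes death.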